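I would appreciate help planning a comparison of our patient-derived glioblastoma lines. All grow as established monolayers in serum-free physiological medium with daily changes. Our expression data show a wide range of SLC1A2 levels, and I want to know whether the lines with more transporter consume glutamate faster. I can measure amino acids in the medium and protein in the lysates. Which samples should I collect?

Most people would start with fresh medium and a sample taken a day later. That pair is likely to hide the relationship you want. There is only about 100 µM glutamate available, and such cultures can finish it in around 3 hours, then have almost none for 21. Every line that finishes shows the same loss, so normalizing to protein merely ranks the wells by how little protein they contain.

Concentrate your effort just after the feed.

1. Collect medium at 0, 0.5, 1, 2, 3, 6 and 24 hours from each line and from cell-free controls.
2. Correct for changes in the controls, and fit each line's decline before it flattens, using several points comfortably above the detection limit.
3. Multiply the hourly fall in µM by the mL of medium and divide by mg of protein. Compare these rates, in nmol per hour per mg, with SLC1A2 expression.

The evidence for rapid depletion is limited and mixed, so inspect every line's curve. If one empties too soon to fit, treat its rate as a minimum and repeat with earlier samples.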